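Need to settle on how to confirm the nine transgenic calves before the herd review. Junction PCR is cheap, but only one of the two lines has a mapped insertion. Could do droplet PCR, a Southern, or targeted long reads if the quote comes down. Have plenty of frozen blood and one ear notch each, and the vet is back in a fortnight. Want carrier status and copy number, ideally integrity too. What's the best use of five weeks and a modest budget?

I'd run droplet PCR on all nine, which gives carrier status and copy number for both lines without mapping. Use half of each ear notch, since cattle twins usually share blood cells.

In the first fortnight, run duplicates with about 30 to 50 ng of restriction-digested DNA, a two-copy autosomal reference, and known carrier and wild-type controls. Target both ends and the middle of the construct to flag truncations. Add junction PCR for the mapped line and overlapping PCRs across the cassette for both.

Have the vet resample anything ambiguous and draw fresh EDTA blood for long DNA. Spend the last three weeks on long reads from one carrier per line, unmapped line first. If the quote stays high, use a Southern for integrity and map by inverse PCR later.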